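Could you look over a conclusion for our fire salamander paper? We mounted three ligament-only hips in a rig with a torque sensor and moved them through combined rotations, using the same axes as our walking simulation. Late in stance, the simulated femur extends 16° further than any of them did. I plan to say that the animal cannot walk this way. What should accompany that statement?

Data like yours arise when someone moves a delicate joint until further force seems risky, sometimes with normally mobile bones fixed together. The boundary therefore reflects the operator, mounting and individual animal, however well the axes match. A walking salamander can pass it by around 20°, while cadavers may differ by 40° or more. These figures are thinly supported, but 16° alone cannot justify your statement.

Start by tabulating each hip's maximum extension with its abduction and long-axis rotation. Review torque and coverage near the late-stance pose. Calculate its distance to the nearest sample as arccos((trace(AᵀB) − 1)/2), where A and B are their rotation matrices. Compare that with how far each hip exceeds the other two, then rerun the simulation with original and relaxed limits.

Above all, seek whole-stride bone poses from live fire salamanders, preferably by biplanar X-ray.

If the excess resembles your specimen differences, and the bones neither interpenetrate nor disarticulate, report that the gait exceeds your sample but remains possible pending live recordings.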